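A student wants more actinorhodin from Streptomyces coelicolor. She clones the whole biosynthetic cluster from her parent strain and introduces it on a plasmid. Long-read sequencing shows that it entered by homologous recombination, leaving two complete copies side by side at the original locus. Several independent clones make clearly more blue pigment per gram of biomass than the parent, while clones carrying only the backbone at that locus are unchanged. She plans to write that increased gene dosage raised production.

**1. When would her explanation be premature?**

It would be premature if the second cluster had landed elsewhere, such as at the ΦC31 attachment site. That changes chromosomal surroundings along with copy number, and one moved copy can sometimes yield as much as two copies. She would then need to delete the native cluster, put a single copy at the new site, and compare that strain with her two-copy and backbone strains.

**2. Does she need that strain here?**

She does not. Her copies sit side by side at the original locus, so the added one shares essentially the same neighborhood as the first. There is no new location to test. Labs report mixed results from moving clusters, including no gain at all, so she should check it in her own background if she later uses a distant site.

**3. What should she report?**

She should show production for all clones alongside both controls, include the sequencing evidence, and conclude as planned that higher cluster dosage increased actinorhodin production.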